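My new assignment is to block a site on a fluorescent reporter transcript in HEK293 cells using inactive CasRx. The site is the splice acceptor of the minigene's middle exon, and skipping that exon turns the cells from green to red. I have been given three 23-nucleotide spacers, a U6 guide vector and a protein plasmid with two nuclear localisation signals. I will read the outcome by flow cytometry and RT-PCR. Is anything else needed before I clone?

I know U6 guides can disappoint when Cas13 must block translation or shield a miRNA site, because they stay mostly nuclear while the job is cytoplasmic. That is when an exported guide from a U1 cassette helps.

My target, though, is a splice acceptor on pre-mRNA in the nucleus, and my protein is directed there too. Guide, protein and target will already be together. I will clone the three spacers into U6 as planned, transfect them with nuclear inactive CasRx, and measure exon skipping against a non-targeting guide.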